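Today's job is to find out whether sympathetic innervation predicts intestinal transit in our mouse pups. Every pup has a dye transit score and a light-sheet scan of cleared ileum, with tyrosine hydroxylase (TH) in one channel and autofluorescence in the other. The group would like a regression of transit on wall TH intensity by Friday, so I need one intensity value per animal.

Ordinarily I'd outline the wall on autofluorescence alone, but that can retain brilliant incoming nerve bundles and overlook places where muscle and myenteric plexus have come away. Such wall looks nearly normal, so my slope could reflect dissection. Before fitting anything, and without seeing transit scores, I'll inspect every side of a 3D surface reconstruction for exposed submucosa. Only stretches with both myenteric and submucosal plexuses complete will count. I'll switch TH on and remove bundles traceable from outside. Neither bias has a known size, so I'll also fit untrimmed values for comparison.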